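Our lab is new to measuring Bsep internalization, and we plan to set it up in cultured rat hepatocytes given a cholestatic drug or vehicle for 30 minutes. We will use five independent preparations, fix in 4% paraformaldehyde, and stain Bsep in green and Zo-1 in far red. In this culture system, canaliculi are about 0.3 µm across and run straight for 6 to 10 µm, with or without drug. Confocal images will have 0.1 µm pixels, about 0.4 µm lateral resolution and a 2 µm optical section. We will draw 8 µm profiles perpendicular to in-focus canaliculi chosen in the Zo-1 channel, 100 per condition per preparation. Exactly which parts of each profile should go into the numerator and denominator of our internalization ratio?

Internalization shifts Bsep from the canalicular membrane into nearby vesicles, so the natural ratio compares the flanks of each profile with its centre. The boundaries depend on what the microscope can separate.

A 0.3 µm canaliculus imaged at 0.4 µm resolution has an apparent width of roughly √(0.3² + 0.4²) = 0.5 µm at half maximum. Its two walls will merge, so paired Zo-1 peaks cannot reliably define the membrane zone. A window matching the anatomical width would count blurred membrane signal as internalized, whereas one extending 0.5 µm each way should contain nearly all of it.

Dilation or bending could mimic internalization, but canaliculi remain equally narrow and straight with drug. The 2 µm section includes vesicles above and below the lumen, which should reduce the measured effect without reversing it. Wider flanks are not necessarily better: retrieval and reinsertion over 30 minutes should mostly involve nearby endosomes, while distant pixels increasingly add noise and unrelated structures.

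Each profile should therefore be centred on the midpoint of its Zo-1 signal. The numerator should be the summed Bsep intensity in pixels 0.6 to 2.0 µm from the centre on both sides. The denominator should be the summed Bsep intensity from −0.5 to +0.5 µm inclusive. Pixels beyond 2.0 µm enter neither. Ratios should be averaged for each condition within each preparation, giving five paired comparisons.

Net internalization should raise this ratio, although movements of a few hundred nanometres will go largely undetected. Confidence is high in the central window and moderate in the exact outer limit. The one precaution is to subtract background measured in cells stained without primary antibody, because the profile tails may contain real Bsep.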